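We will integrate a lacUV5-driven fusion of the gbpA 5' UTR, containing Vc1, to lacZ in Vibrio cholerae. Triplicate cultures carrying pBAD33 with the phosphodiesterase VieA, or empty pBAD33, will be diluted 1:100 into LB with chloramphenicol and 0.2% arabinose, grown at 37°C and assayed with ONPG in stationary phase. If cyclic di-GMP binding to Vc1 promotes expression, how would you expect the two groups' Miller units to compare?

Let's follow the chain from the inducer. Arabinose turns on VieA, VieA hydrolyses cyclic di-GMP, and fewer nascent transcripts have ligand bound to Vc1. If binding promotes expression, we make less beta-galactosidase. Using lacUV5 removes regulation through the native gbpA promoter, and both groups get the same arabinose and chloramphenicol.

Could VieA change the signal simply by being overproduced? It is a response regulator with a DNA-binding domain as well as a phosphodiesterase, and empty vector doesn't match that protein load. To mislead us, though, these effects would have to shift lacZ output per cell about as much as ligand depletion does. pBAD33 has a modest copy number, Miller units correct for cell density, and we have no particular reason to expect VieA to act at lacUV5. Unless growth is clearly impaired, we would expect this contribution to be small beside that of an active enzyme removing the ligand.

We might also wonder about sampling in stationary phase, since quorum sensing can lower cyclic di-GMP at high density and narrow the gap between groups. To erase the difference, Vc1 would need to be largely unoccupied in the controls for most of the time that reporter was being made. But we induce from the 1:100 dilution, giving six or seven doublings with VieA, and beta-galactosidase is stable. Our endpoint therefore includes enzyme made during growth, so the timing is more likely to soften the effect than abolish it.

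We should therefore expect lower Miller units in the VieA cultures than in the empty-vector cultures. The drop will probably be partial, since depletion is incomplete and the unbound leader may still allow expression, and we can't predict its size from these details. If we later want to assign the drop specifically to Vc1 binding, a binding-defective Vc1 fusion should lose most of its response to VieA.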